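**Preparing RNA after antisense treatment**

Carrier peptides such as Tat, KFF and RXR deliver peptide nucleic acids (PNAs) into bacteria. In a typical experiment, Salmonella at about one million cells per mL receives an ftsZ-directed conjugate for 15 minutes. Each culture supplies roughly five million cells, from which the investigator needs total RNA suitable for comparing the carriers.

Hot formamide is attractive for such small samples, but after 10 μM Tat-PNA it substantially changes the apparent sizes of 23S and 16S rRNA. Columns do not correct this. Mild enzymatic lysis, followed by the same columns, gives normal bands.

1. Add RNAprotect Bacteria, wait 10 minutes, and centrifuge at 21,000 × g for 20 minutes at 4°C.
2. Resuspend in TE (pH 8.0) with 0.5 mg/mL lysozyme. Leave for 5 minutes at room temperature, vortexing briefly three times.
3. Mix in 3.5 volumes of RLT buffer, followed by 1.5 times the combined volume of absolute ethanol.
4. Purify on miRNeasy columns.
5. Resolve equal amounts (60–100 ng) on 6% polyacrylamide with 7 M urea, and stain with SYBR Gold.

Perform this validation for every intact conjugate, both targeting and scrambled. Neither unconjugated Tat nor 5 μM KFF or RXR conjugates produce the shift, so they cannot serve as proxies. Treated rRNA should align with untreated rRNA. If it does not, compare lysis methods on one divided culture.

This guidance rests on a single strain at low density, so repeat the check when conditions change.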